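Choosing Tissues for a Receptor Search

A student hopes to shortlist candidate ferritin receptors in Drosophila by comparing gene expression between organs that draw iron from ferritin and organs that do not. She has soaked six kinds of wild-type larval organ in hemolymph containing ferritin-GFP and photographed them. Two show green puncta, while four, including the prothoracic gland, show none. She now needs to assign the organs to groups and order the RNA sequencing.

The dark organs cannot yet serve as negatives, since misclassifying them could eliminate the receptor from her list. Ferritin carries roughly a thousandth as much label per iron atom as tagged transferrin, and GFP may obstruct binding. She should first make each organ iron-starved without disturbing trafficking, using AGBE knockdown for the gland, and add untagged hemolymph. In the gland, falling red autofluorescence and Alas transcript indicate delivery. Ferritin is implicated, though indirectly, if recovery needs iron-fed donors, persists without transferrin, and is not matched by free iron. Untested dark organs remain unclassified.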